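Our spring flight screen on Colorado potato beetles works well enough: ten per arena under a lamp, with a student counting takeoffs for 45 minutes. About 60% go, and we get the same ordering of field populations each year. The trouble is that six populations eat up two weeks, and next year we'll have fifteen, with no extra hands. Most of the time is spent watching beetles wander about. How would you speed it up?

I'd stop watching and let the beetles score themselves.

1. Stand each group in a Fluon-coated dish with a central launch stick, inside a larger cage, so they can only leave by flying. Count those missing at 45 minutes.

2. Run six to eight arenas at once, starting five minutes apart, with matched lamps and temperatures. Spread populations across arenas and days.

3. Validate by watching a few runs, checking for walkers escaping and fliers landing back inside. This gives the proportion flying, so confirm that it reproduces your usual ranking.

If you need takeoff counts or timing, film several arenas together and review at high speed. Also check your old records, if timed: should the ranking settle by 20 minutes, you can shorten the test too.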